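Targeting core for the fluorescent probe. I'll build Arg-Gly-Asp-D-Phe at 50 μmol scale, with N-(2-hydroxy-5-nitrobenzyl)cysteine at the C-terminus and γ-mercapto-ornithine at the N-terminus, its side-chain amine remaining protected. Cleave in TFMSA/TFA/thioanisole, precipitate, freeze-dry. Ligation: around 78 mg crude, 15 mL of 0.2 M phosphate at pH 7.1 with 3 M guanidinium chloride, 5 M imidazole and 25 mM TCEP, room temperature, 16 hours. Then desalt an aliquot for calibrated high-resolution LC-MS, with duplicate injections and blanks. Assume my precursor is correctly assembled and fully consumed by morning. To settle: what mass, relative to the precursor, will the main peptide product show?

The C-terminal N-(2-hydroxy-5-nitrobenzyl)cysteine, Hnb-Cys, is a masked thioester. Near neutral pH, an N-to-S shift moves the D-Phe acyl group onto its sulfur. The γ-thiol of the N-terminal ornithine takes over that acyl group, directly or with imidazole assisting, and Hnb-Cys is released. An S-to-N shift through a six-membered ring then gives the backbone amide. The protected side-chain amine cannot compete.

Could chains join each other before they close? At most I have 50 μmol in 15 mL, or about 3.3 mM. Multimers would dominate only if the effective concentration of a chain's own other end were around that level or lower. This five-residue sequence contains both glycine and a D-residue, which favour the turns needed for closure, so I expect the monomeric ring to win, perhaps with a little cyclic dimer. The planned LC-MS will distinguish them anyway, since a doubly charged dimer has half-unit isotope spacing. There is no reason to dilute further.

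TCEP keeps the thiols reduced. With no radical initiator or heating, the ornithine should largely retain its sulfur. Its side-chain protecting group is present in both precursor and product, so that cancels from the difference.

The mass lost is therefore that of intact Hnb-Cys, with no additional water to subtract. For the usual C-terminal amide, this is C10H13N3O4S, 271.063 Da. If the resin gives a C-terminal acid, it is C10H12N2O5S, 272.047 Da.

The main product should be the head-to-tail monomer, cyclo(γ-mercapto-Orn(protected)-Arg-Gly-Asp-D-Phe), with a monoisotopic mass **271.063 Da below the reduced precursor amide**, or 272.047 Da below the corresponding acid.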